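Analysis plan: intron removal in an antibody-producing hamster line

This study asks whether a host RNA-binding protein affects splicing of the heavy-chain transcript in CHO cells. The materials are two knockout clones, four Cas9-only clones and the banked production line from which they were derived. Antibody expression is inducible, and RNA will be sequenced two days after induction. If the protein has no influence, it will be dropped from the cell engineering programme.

Control qualification will precede any splicing comparison. Selected clones may show a band yet hold far less protein than their parent, so that comparison with a knockout misses all but the most sensitive introns. How often this occurs is unknown. We will therefore induce all lines together and quantify the protein on one blot against serial dilutions of parental lysate, with loading and induction markers. Only controls near the parental level will enter the primary analysis, alongside the parent itself.

The outcome for each intron will be spliced/(spliced + unspliced), since junction counts alone follow transcript abundance. Several established targets will be verified by RT-PCR.

Graded re-expression up to the parental level will distinguish dosage from other clonal differences. Brief siRNA depletion in the parent will address adaptation and compensation.

We will drop the protein only if heavy-chain splicing is unchanged against qualified controls, established targets respond and depletion agrees. If no control qualifies, a null will be reported as "no detectable difference between clones, with an effect at normal expression not excluded."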